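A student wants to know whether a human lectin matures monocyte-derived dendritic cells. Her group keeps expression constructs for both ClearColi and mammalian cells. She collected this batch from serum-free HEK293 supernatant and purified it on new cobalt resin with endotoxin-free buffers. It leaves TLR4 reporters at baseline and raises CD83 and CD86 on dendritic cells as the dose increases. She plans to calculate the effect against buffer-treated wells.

The measured signal combines baseline, the protein's effect and the effect of anything carried over from the host. With ClearColi, that last term can persist despite silent TLR4 reporters, probably through lipoproteins, and calls for polymyxin B resin followed by a check on CD14-rich monocytic reporters. This batch came from HEK293 cells, which make no bacterial lipoproteins, so that contribution drops out. The usual calculation follows: effect = signal with lectin − signal with buffer. She should calculate this for each donor and dose as planned, without adding a resin step.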